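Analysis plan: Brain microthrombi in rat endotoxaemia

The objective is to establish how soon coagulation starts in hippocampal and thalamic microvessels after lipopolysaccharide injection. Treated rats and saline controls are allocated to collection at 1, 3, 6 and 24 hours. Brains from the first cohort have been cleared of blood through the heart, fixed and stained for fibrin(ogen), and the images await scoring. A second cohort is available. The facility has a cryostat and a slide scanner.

The first cohort was cleared of blood before fixation, so its sections date stable deposition. Loose, short-lived coagula would probably have left with the blood, and identically cleared controls cannot show this.

The primary onset analysis will therefore use the second cohort, without perfusion or heparin. At each time, treated and control rats will be decapitated under deep anaesthesia. Brains will be promptly removed, halved and immersed in cold 4% paraformaldehyde for about 24 hours before cryoprotection. This approach is reasoned but unvalidated, so a pilot will check background and fixation depth in rat tissue.

Because retained plasma stains for fibrinogen, we will count discrete aggregates confirmed by fibrin-specific or platelet staining. Thresholds will come from unperfused saline controls with the same delay to fixation, to allow for post-mortem clotting.

Each preparation will be compared with its own controls, with the rat as the replicate. We will report first detectable coagula and first perfusion-resistant deposits separately. An early excess confined to unperfused brains will suggest washout. If the 1-hour group is positive, we will sample earlier.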